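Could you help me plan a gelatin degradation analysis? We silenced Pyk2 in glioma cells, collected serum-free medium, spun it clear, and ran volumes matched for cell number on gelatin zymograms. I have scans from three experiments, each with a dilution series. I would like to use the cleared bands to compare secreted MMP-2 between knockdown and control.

Standard densitometry will do. Cleared gelatin can mislead when cells sit directly on a thin coating, because Pyk2 loss can make them tear it away and leave gaps that resemble digestion. Your gels received only clarified medium, so no cell could pull on the gelatin, and the bands reflect proteolysis.

Invert the scans, subtract local background, and integrate each MMP-2 band, keeping the latent and active forms separate. Use your dilution series to confirm that the signals are in the linear range. Then divide knockdown by control within each gel and summarize the three ratios.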